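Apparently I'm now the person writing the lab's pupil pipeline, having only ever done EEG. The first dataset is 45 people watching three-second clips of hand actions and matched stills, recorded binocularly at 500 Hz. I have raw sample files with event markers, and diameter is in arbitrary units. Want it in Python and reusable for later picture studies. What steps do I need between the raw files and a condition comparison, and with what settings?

Treat it like an ERP pipeline: clean the continuous signal, epoch, baseline and compare. I'd use MNE-Python, which reads EyeLink ASC files and accepts other formats as arrays, with these starting settings in a config file.

- Check timestamps and event counts, and mark zeros as missing.
- Pad blinks by 100 ms before and 150 ms after. Remove speed outliers, starting at the median plus 10 median absolute deviations.
- Interpolate linearly across gaps up to about 500 ms before padding, keeping a mask of filled samples.
- Average the eyes, correcting their offset wherever one drops out.
- Low-pass at 4 Hz with zero phase and downsample to 50 Hz. Skip your usual EEG high-pass, which distorts slow responses.
- Epoch from -0.5 to 3 seconds, longer if the intervals allow, and subtract the last 200 ms before onset.
- Reject trials with over 25% missing or interpolated data, or no usable baseline.
- Compare participant means from 0 to 3 seconds with a paired t-test, or use cluster permutation if timing is uncertain. Don't discard the first second as light reflex, since luminance-matched conditions can separate from about 350 to 500 ms.
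- Plot the full traces and compare slopes at roughly 400 to 650 ms to catch brief responses that the mean hides. Timing may vary with your display, so check it in pilot data.

Arbitrary units are fine within participants, and recording an artificial pupil will give you millimetres if needed. Save raw versus cleaned plots for everyone, and tune thresholds blind to condition.

Before interpreting a difference, compare gaze between conditions, since eye rotation changes apparent size. Motion itself can also dilate or constrict the pupil despite matched luminance, so attributing a difference to action perception needs controls matched for motion and contrast.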